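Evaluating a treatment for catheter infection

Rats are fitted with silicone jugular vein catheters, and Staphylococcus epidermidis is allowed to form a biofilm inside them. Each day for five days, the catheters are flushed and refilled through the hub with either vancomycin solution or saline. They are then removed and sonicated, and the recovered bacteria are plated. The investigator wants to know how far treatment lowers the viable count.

Keep these catheters intact and compare counts as usual. Drug access becomes a concern when tubing lies under the skin and treatment is systemic. Without flow, tissue and immune cells plug the lumen and can make an active antibiotic appear ineffective. Such pieces should be split lengthwise before inoculation and implanted lumen down. Here, however, vancomycin enters through the hub and bathes the biofilm directly, and the catheter must be whole to hold it. Subtract the treated rats' mean log10 CFU from the saline mean to obtain the log reduction.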